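A protein that piles up in the Golgi under bafilomycin looks as though it was never bound for lysosomes. That can be wrong. The drug stops lysosomal digestion by inhibiting a proton pump, but the Golgi uses that pump too, and the protein's departure probably stalls.

In neurons, blocking N-type calcium channels can increase dendritic calcium. Potassium channels coupled to them open less, the voltage spike lasts longer, and other routes admit more. In each case, the drug reaches a second process that shapes the very thing being measured.

**Exercise**

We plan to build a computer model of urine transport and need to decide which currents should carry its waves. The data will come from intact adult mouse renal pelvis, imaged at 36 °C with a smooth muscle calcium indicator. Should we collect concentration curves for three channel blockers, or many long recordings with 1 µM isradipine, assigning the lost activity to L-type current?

**Solution**

The second approach names a mechanism from one drug's effect, so any additional action enters the model under the wrong name. Isradipine, like bafilomycin, can act in two places, because it inhibits T-type channels as well. The neuronal side effect opposes the intended one, but here both should suppress activity. The model could therefore contain too much L-type current and too little T-type.

Collect the curves. Dihydropyridines give opposite answers in this tissue: at 1 µM, isradipine extinguishes detectable waves while nicardipine spares frequency and propagation. T-type block might explain the first result, and the lower sensitivity of the L-type channel Cav1.3 the second.

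Give separate preparations nicardipine, isradipine, the selective T-type blocker TTA-A2 or time-matched vehicle. Increase tenfold from 1 nM to 10 µM, allowing ten minutes before each five-minute recording. If the dihydropyridines disagree, keep Cav1.3, T-type and combined versions of the model, since these drugs cannot decide among them.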